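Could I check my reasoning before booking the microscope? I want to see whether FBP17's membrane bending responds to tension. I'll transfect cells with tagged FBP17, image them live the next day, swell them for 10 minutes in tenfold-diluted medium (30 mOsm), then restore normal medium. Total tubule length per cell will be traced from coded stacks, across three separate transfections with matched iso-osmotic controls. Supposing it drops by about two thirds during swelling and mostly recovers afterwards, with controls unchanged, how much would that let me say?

If this misled you despite clean controls, the cause would be something swelling does besides stretching the membrane, since your iso-osmotic cells experience none of it.

The obvious candidate is dilution of FBP17, which would also reverse on returning to normal medium. However, tenfold-diluted medium doesn't dilute cytoplasm tenfold. Cells shed solutes and have limited spare membrane, so roughly twofold is more plausible. That would have to dismantle two thirds of the existing tubules, although the protein is overexpressed and already assembled into membrane-bound lattices, and the lower ionic strength should favour its electrostatic binding. Dilution could contribute, particularly in dim cells, but swelling large enough to dilute the protein appreciably also draws heavily on membrane reserves, including these tubules. I'd expect that mechanical effect to dominate.

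The other candidate is apparent loss because swollen cells grow taller and carry tubules out of the imaged volume. Hiding two thirds would take badly truncated stacks, so setting the range for the swollen cell deals with it.

I'd book the microscope. Your result would show that FBP17 tubulation is strongly and reversibly suppressed by hypo-osmotic swelling, with raised membrane tension the likeliest cause, and the recovery would argue against bleaching or lasting damage. You could fairly say it supports tension-sensitive bending by overexpressed FBP17. Claiming that FBP17 itself senses tension would go further than the data, because tension opposes membrane tubulation generally.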